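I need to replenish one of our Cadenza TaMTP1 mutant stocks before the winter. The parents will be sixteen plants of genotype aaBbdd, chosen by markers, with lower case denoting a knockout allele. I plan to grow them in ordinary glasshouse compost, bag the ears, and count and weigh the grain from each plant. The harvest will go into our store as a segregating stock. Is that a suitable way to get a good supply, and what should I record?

Yes, ordinary compost suits these plants. The Cadenza plants that fail in it are those with no working TaMTP1 allele at all, aabbdd, which zinc toxicity makes sterile on both the male and female sides. Those need sand and perlite with a very low-zinc feed to set seed normally. Your parents carry one functional B allele, and a single allele is enough to keep them fertile in compost, even when zinc is added.

1. Sow enough seed to leave you sixteen plants of the right genotype, and give each seedling its own label.
2. Run your markers for all three homeologs as planned, and keep the aaBbdd plants. Save the marker calls under the same identifiers that appear on the pots.
3. Pot the selected plants into your normal compost. Water, feed and light them as you would any other Cadenza.
4. Bag the ears before anthesis so that stray pollen cannot enter, and write the plant identifier on each bag.
5. Let the grain ripen fully, then harvest and thresh each plant separately, cleaning the equipment between plants.
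6. Record the number of ears, the grain count and the total grain weight for each parent.
7. Dry the seed and store it somewhere cool and dry. Mark each packet with the parental genotype, the harvest date and the fact that it segregates at the B homeolog.

Add a note for future users that only about one in thirty of the offspring will be a triple knockout, rather than the one in four they might expect. That affects how many seeds they should screen, but it is no reason to change how you raise the parents. Go ahead and grow all sixteen in compost.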